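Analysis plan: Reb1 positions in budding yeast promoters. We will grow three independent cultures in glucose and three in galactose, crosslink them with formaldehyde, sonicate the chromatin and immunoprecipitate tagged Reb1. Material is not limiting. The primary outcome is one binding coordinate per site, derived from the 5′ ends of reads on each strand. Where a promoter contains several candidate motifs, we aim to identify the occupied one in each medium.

Because coordinates will come from strand-specific ends, the libraries must retain the sonication breakpoints that flank each crosslink. We will therefore ligate adapters. On-bead tagmentation is excluded because it can mix the strands across a site, favor longer inserts and bias end positions, worsening resolution.

Chromatin will be sheared uniformly short. After elution, crosslink reversal and purification, DNA will undergo end repair, A-tailing, T4 ligation and indexing PCR. Cleanup will remove dimers but retain short inserts, and sequencing will be paired-end.

As the supporting evidence spans few factors, a pilot will verify strand separation. We will inspect 200 bp and 2 kb profiles at strong, isolated motifs and compute, after background subtraction, (forward ends to the left + reverse ends to the right)/(all ends in the window). Clean separation approaches 1, and complete mixing gives 0.5.

We will estimate the lobe separation d, shift each strand inward by d/2, smooth and call summits. Summit-to-motif distances and replicate agreement will define the assignment tolerance. Candidates spaced more closely will be reported as unresolved.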